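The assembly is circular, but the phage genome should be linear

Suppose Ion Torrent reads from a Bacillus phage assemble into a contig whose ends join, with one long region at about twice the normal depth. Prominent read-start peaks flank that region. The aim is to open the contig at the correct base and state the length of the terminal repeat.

In such libraries, even a dominant peak matching the coverage step can fall about 75 bp inside the true end, so the repeat measures too short. Use the peaks to position outward-facing primers within the repeat, 150–250 bp from each boundary. Run Sanger reactions for both ends directly on virion DNA. Each terminus is the last base before the untemplated A, where the signal roughly halves. Call the repeat length a likely minimum meanwhile, then rebuild the linear genome with a full, Sanger-defined repeat at each end.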